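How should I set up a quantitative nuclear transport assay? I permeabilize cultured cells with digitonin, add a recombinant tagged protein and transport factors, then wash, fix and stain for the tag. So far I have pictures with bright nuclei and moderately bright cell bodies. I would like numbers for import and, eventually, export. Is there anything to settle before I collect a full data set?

Best answer: Pictures like these record all the cargo that survives washing, including both imported protein and protein clinging to cytoplasmic remnants. The latter depresses your nuclear-to-cytoplasmic ratio and can pass for exported cargo. Keeping the reaction free of detergent to protect the envelope leaves this background in place.

Put 0.01% Triton X-100 in the transport mix. That is about 0.16 mM, below the critical micelle concentration, and nuclei can still exclude antibodies and concentrate cargo at this dose.

1. Permeabilize with digitonin and wash. Dilute Triton accurately, for example 1:100 from a 1% stock.
2. Combine 1 µM cargo, 1 µM importin β1, 1 µM NTF2, 2 µM Ran, an energy-regenerating system and the Triton in transport buffer. A classical localization signal also needs importin α.
3. Incubate for an hour at room temperature, wash and fix.
4. For export, wash loaded cells without fixing. Add 0.1 µM CRM1, 1 µM Ran, 1 µM RanBP1, energy and 0.01% Triton, then fix at intervals.
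5. Stain and measure at least 30 cells per condition. Use the nuclear-to-cytoplasmic ratio for import and nuclear cargo divided by DNA stain for export.

The evidence is narrow and qualitative, so first image no blocker, 1% BSA and 0.01% Triton identically. After the full incubation, stain parallel coverslips for PARP without the usual detergent step. Nuclei should stay dark, while a 0.25% Triton control should stain. Take the cleanest condition that passes.

Antibodies only test a barrier at roughly 150 kDa, so try a dextran near your cargo's size too. Confirm that import needs receptors and energy, and that nuclei retain cargo without export factors. If they leak, lower the Triton or use BSA at 10 mg/mL, since 1 mg/mL may be insufficient.

Revalidate for new cells, direct labels, or warmer or longer reactions. Omit Triton if background is negligible or you study membrane proteins or passive permeability.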